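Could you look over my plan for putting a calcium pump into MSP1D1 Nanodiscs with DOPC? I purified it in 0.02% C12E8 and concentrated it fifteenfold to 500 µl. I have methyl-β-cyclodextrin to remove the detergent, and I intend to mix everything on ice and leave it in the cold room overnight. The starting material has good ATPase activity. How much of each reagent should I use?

First change the incubation to 15 minutes at 30 °C. DOPC stays fluid on ice, but cold cyclodextrin assembly gives fewer, less uniform discs, probably because lipid exchange lags behind detergent capture. Do not count on extra hours to compensate.

Your concentrator retained micelles, so expect about 0.3% C12E8. Multiplying by 18.6 gives 5.6 mM, or 2.8 µmol in your sample. Add to this any detergent in the lipid stock.

Combine the components in glycerol-free buffer, starting with eight MSP1D1 per pump. Titrate DOPC from zero in 100 µl trials, since the pump may bring enough lipid itself.

Prewarm for 5 minutes at 30 °C, add one mole of cyclodextrin per mole of detergent all at once, and mix immediately. Incubate trials for 10 minutes and the full batch for 15. Then spin at 100,000 × g for 20 minutes at 4 °C and run cold, detergent-free size exclusion.

The temperature evidence comes from empty discs, so check an aliquot first. Look for a sharp peak, then resolubilise with detergent and substrate and compare turnover with your starting material.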